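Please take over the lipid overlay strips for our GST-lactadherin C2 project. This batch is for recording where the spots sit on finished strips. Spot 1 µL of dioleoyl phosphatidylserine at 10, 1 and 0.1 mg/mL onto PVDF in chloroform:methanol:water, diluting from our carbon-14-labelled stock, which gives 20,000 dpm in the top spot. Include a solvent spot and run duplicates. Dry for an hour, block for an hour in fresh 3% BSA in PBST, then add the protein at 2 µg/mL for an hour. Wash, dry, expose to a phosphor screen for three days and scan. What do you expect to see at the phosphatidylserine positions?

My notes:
The screen records carbon-14, so I'll be looking at wherever the lipid ends up, regardless of whether lactadherin binds. Diluting the stock dilutes the label with it, giving 20,000, 2,000 and 200 dpm in spots of 10, 1 and 0.1 µg. Even the smallest produces nearly 900,000 decays over three days. The membrane will absorb some of those weak betas, but a dry strip facing the screen should register that much in a few square millimetres.

The larger question is how much survives two hours in liquid, plus washes. Albumin readily pulls fatty acids and lysolipids off surfaces, and Tween micelles offer another destination. This lipid, however, has two eighteen-carbon chains, negligible solubility as a monomer and a hydrophobic support to cling to. Albumin is a poor carrier for it, and Tween is a mild solubilizer. I'd expect some loss, particularly from loosely piled material in the heaviest spot, but wholesale stripping seems unlikely. Anything released is diluted into millilitres and poured away, so it shouldn't build up elsewhere on the strip.

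Could the protein carry it off? At 2 µg/mL, a fusion of roughly 45 kDa amounts to about 45 pmol per millilitre, against some 12 nmol of lipid in the top spot. The C2 domain docks on a lipid surface rather than extracting molecules from it, so even the lowest spot should be safe. Spreading during application is more plausible, because the solvent wets PVDF and may leave a darker rim, but that wouldn't move the centre.

My forecast is discrete spots at the original phosphatidylserine positions in both duplicates, strong at 10 mg/mL, clear at 1 mg/mL and faint at 0.1 mg/mL, with the solvent position blank. The steps may not be exactly tenfold. I'm quite sure of the upper two and somewhat less so of the lowest, and I'll make the batch as written.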